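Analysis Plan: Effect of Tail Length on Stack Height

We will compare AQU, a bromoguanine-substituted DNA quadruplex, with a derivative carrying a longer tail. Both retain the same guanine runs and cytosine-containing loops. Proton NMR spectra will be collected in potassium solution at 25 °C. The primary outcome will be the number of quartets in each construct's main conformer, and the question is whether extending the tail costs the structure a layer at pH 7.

Each count will be drawn from a pH series. At pH 7, AQU shows iminos for only three of its four quartets, because the signal of the cytosine-capped one vanishes. A derivative that had truly lost that layer could thus give the same count as its parent.

Both constructs will be heated to 90 °C and cooled to 0 °C within minutes in 20 mM potassium phosphate, 30 mM KCl, pH 5.8. With no further annealing, they will be measured at pH 7 and every half unit down to 4.

The outcome will be A/(4a) at greatest imino intensity, with A the main conformer's Hoogsteen imino area, free of other species, and a its single-proton area. Peak tallies would miss overlapping protons. Recovered signals will qualify once H1–H8 NOEs, assigned through residue-specific labels, place them in a quartet, since the tail may also contribute iminos in acid.

If the derivative develops a second set of aromatic resonances, its acidic count will be excluded as possible refolding. If its spectra do not change, its neutral count will stand. If it gains quartet area with its fold and conformer fraction preserved, we will compare that full count with AQU's four and conclude that a layer is lost only if it is smaller.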